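How long must a trace stay flat before it counts as negative? On unshaken lipid vesicles, normal α-synuclein lights up a fibril-detecting dye within a day. One variant, for unknown reasons, can do nothing for a week and then become much brighter. The pace of a fast case sets no limit on a slow one.

**Worked case**

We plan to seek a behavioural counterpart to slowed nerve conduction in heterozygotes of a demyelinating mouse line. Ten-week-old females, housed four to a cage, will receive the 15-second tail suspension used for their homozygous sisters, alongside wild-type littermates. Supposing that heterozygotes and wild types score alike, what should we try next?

The allotted time comes from the most rapidly responding animals, so slower ones will register as blanks. Homozygotes set the clock here, as normal α-synuclein does above, and heterozygotes may still be on the flat part of their trace. We would wrongly conclude that their conduction defect has no motor consequence.

Lengthen the test before abandoning it. Mildly neuropathic mice may begin closing their hindlimbs only after a minute or two, while most wild types remain spread for six. Repeating short trials may not work, since fatigue possibly drives the change. With ethical approval, record one continuous six-minute suspension, stopping for distress, and compare blinded measurements of the angle between the hindlimbs at 1–2 and, chiefly, 4–5 minutes.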